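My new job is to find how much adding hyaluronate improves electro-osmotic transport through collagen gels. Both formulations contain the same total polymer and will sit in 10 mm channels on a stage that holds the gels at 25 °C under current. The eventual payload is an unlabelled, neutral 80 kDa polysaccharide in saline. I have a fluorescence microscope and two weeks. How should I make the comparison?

Joule heating comes to mind first, but the stage takes care of gel temperature. What needs thought is that I must choose a visible proxy and use it across two different networks. How a solute travels depends on its size relative to the openings, and matching polymer content doesn't match openings. The proxy's error therefore needn't divide out. If hyaluronate opens up the collagen, a small dye might undersell the benefit to the payload. If it crowds the pores, the dye might oversell it.

In 2% crosslinked gelatin, neutral tracer mobility can fall by half between 3 and 70 kDa, while replacing some gelatin with anionic polyacrylate can turn that fall into a rise, tripling the ratio between gels. Pore structure is only the probable explanation, and findings vary among labs, so for collagen this is a suspicion to test.

I'll put 3, 10 and 70 kDa neutral dextrans through both gels in saline, with at least three channels each. I'll subtract field-off front speed and divide by the field calculated from each gel's resistance. Then I'll divide large-tracer by small-tracer mobility for each gel. Unless those quotients agree within error, I'll report separate improvements by size and use the 70 kDa figure for the payload.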